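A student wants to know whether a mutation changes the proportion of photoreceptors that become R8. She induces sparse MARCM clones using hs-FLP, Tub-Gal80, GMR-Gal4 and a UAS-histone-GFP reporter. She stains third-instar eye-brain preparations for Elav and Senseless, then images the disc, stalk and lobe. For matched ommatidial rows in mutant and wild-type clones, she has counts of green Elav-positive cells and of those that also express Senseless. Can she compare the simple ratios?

Begin with what can contribute to the count. Let N be the number of clonal photoreceptors, S the number of those expressing Senseless, and B the number of nonclonal, Senseless-negative objects counted by mistake. The measured fraction is S/(N + B), which equals the desired fraction when B is zero.

An extra object does arise when GMR-Gal4 drives membrane-bound mCD8-GFP and the things being counted are axons. Bolwig's nerve, the larval optic nerve, is labeled despite Tub-Gal80, and it contributes one bundle to each optic stalk even without clones. It must then be identified and excluded.

Here, however, GFP is fused to a histone, so the counted objects are nuclei. The nerve's cell bodies lie near the mouth hooks, and only its axons cross the disc. It supplies no nuclei to the ommatidial rows and adds nothing to B.

She can therefore use S/N as planned, with no subtraction. She should calculate it for each disc and compare mutant with wild-type clones, treating larvae as the independent replicates.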